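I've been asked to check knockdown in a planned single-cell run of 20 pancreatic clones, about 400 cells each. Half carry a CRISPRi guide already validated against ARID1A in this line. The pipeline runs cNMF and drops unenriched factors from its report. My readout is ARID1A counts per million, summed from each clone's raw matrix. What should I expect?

Most people would worry about dropout, but summing hundreds of cells makes individual zeros unimportant.

I pause instead at the enrichment rule, since admitting only familiar-looking results deletes the real oddities along with the junk. After this knockdown, an unannotated, weakly coexpressed factor can mark cells that differ from each other, probably through scattered derepression. Dropping it would understate heterogeneity, and any claim about that would need similarity and dispersion tested against shuffled data, with independent backing.

Such a factor may well be dropped here. To mislead me, though, its removal would have to reach my measurement. Deleting a factor from a report removes no cells or counts from the raw matrix, so my ratio is identical either way.

I expect lower ARID1A in guide-bearing clones wherever silencing has held. I'll sum, normalize and compare with controls, leaving the pipeline as it is.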